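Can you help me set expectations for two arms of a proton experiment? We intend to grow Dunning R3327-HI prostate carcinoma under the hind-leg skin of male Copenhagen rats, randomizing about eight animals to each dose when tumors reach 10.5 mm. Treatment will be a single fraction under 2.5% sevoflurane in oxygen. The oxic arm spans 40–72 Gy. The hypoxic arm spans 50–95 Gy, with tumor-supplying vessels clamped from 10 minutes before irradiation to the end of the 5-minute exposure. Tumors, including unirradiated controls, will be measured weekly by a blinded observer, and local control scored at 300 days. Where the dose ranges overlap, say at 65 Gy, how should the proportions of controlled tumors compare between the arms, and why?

Protons, like photons, kill more efficiently when oxygen is present to make radical damage to DNA permanent. Ten minutes of clamping exhausts the tumor's oxygen, protecting its cells during exposure. Could the clamp itself injure the tumor enough to aid control? That generally takes hours of ischemia, and after your 15 minutes, perfusion should return promptly with negligible cell loss.

At 65 Gy, therefore, expect a higher proportion of controlled tumors in the oxic arm, with the clamped curve shifted toward higher doses. The shift will probably be smaller than the roughly 2.5- to 3-fold seen in cultured cells, because unclamped tumors already contain hypoxic cells. With eight rats per dose, compare the fitted doses for 50% control.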